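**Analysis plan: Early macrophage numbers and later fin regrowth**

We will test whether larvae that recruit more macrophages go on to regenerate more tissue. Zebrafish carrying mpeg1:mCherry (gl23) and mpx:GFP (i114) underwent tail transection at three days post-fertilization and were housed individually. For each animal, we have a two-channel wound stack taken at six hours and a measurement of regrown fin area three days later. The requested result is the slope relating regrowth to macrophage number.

The predictor will be the number of red-only cells. Because gl23 also labels some neutrophils, using all red cells could credit macrophages with an association that belongs to neutrophils.

Before viewing regrowth values, we will set thresholds and check bleed-through using single-transgenic siblings. Between the caudal vascular loop and the wound, cells will be classified slice by slice as red-only (R), green-only (G) or double-positive (D). D requires both colors to fill one outline. Red cells containing only green inclusions remain in R.

Macrophages will equal R, and neutrophils will equal G + D. We will regress regrown area on R, accounting for clutch, and then add G + D to see whether the association persists.

Roughly one labeled cell in seven may be double-positive, but that expectation rests on limited evidence. We will therefore report our own D/(R + G + D) and apply no fixed discount, which would leave differences between animals uncorrected. Any important association will be checked with a csf1r reporter, excluding pigment cells.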